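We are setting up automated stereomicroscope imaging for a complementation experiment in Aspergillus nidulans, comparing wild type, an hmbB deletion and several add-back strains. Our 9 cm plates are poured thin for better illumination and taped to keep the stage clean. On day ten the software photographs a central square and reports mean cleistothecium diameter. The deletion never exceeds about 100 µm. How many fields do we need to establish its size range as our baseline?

Extra fields will not recover bodies that your plates never produced. The hmbB deletion can reach about twice that diameter, but it does so on deep agar left unsealed. Simply removing the tape from thin plates will still give miniatures. Moderate oxygen restriction is the likely requirement, although support is slim and oxygen itself has not been measured.

Give every genotype 40–45 mL of complete medium, a matched veA background and room for a free colony edge. Incubate with untaped lids at 37 °C in darkness. Retain taped and ordinary unsealed sets to check the effect yourself, since wild type fruits regardless.

Move the imaging fields to the perimeter, where the scarce large bodies develop. Have the software report frequency and diameter for each size class, because an overall mean buries them.

Image separate plates at weeks two, four and six. Diameter cannot establish rescue, so also crush ten or more cleaned bodies individually, count ascospores and test germination. The deletion needs four to six weeks to accumulate abundant spores, and its already poor viability dwindles meanwhile.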